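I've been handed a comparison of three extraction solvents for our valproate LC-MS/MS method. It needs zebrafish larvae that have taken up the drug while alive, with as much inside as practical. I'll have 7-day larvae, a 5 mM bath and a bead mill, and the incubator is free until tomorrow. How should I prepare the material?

I have to choose when to stop a process, and it's tempting to think that more time means more product. Yet an organism can dispose of the very thing I'm waiting to collect. People who delete an essential gene in mouse sperm precursors have only a short window, because the deficient cells soon die and mostly unaffected ones remain.

Drug-rich larvae could be my equally short-lived material. Leaving them until morning might give weak signals that I'd blame on all three solvents.

Holding the bath constant doesn't hold the tissue level up. Valproate can stand at only 2.5% of the bath after an hour and slip to about 0.8% by 18 hours, possibly through metabolism. Since that doesn't hold in every lab, and the true peak time is unknown, I'll first pilot pools of six at 5 minutes and 1, 3, 8 and 18 hours, using one solvent. Then I'll load the whole batch for the best time, provisionally one hour, wash for 15 seconds in 1% bovine serum albumin, and freeze it at once.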